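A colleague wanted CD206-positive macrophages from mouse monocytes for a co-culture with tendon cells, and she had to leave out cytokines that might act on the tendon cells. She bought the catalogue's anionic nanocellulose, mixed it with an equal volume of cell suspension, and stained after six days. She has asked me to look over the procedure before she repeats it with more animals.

I would change the gel first. Catalogue anionic cellulose is usually carboxylated, which in human monocytes gives about half the positive fraction that phosphate does, even at similar stiffness. Sulfate is weaker still. She should buy 0.5% phosphorylated nanofibrils and stop diluting the gel by half. One volume of 10× PBS goes into 19 of gel, and then one volume of concentrated cells goes into 20 of that mixture. The evidence is limited and human, so she should first check both gels with mouse cells at matched stiffness.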